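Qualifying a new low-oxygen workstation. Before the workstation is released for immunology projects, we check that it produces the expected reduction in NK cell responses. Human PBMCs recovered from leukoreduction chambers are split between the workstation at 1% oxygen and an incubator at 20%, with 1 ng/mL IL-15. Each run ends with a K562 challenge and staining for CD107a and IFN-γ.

Most people would culture for a week to get the strongest effect, but that could fail a working instrument. By day 7, expect similar degranulation in both arms and higher IFN-γ in hypoxia, apparently because the controls divide and lose cytokine output.

1. Keep the PBMCs whole, because enriched NK cells show little difference against K562 on either day.
2. Add a division-tracking dye before seeding, so that you can check any reversal among equally divided cells.
3. **Harvest on day 3**, when both responses should be suppressed.
4. Challenge for five hours at each culture's own oxygen level, to avoid reoxygenation.
5. For each donor and marker, subtract the unstimulated percentage from the stimulated percentage, then divide the 1% value by the 20% value. Expect a ratio below 1. Record both arms, since a falling control raises it.
6. Use day 7 for proliferation or target death, because killing stays impaired.

Evidence for this timing is limited and involves pressurized cultures, which can degranulate more. Pilot both days in a few donors before setting acceptance limits.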